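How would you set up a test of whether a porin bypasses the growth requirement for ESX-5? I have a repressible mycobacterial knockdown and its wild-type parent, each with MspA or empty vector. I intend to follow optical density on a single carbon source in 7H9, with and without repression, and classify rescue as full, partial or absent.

Most people use standard 7H9 and trust it if wild type with MspA grows well, but that control can miss inhibition specific to the knockdown. One M. tuberculosis ESX-5 knockdown with MspA is known to lag in albumin-free glycerol 7H9 without any repression, while the wild-type porin control grows normally. Ordinary zinc or copper levels each inhibit it, and iron does not. Rescue consequently looks partial, and would probably still do so with only copper removed.

Find out whether yours behaves similarly. Make a second base without added zinc, copper, ferric ammonium citrate, sodium citrate or albumin-dextrose. The default additions are 0.5% glycerol and 0.01% tyloxapol, but use your intended carbon source in both media. Grow the unrepressed porin and empty-vector knockdowns in each, under matched antibiotics.

If the porin strain keeps up in standard 7H9, stay there, and reconsider metals should rescue prove partial. If it trails only in standard 7H9, test rescue with neither zinc nor copper added, against wild type grown the same way.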